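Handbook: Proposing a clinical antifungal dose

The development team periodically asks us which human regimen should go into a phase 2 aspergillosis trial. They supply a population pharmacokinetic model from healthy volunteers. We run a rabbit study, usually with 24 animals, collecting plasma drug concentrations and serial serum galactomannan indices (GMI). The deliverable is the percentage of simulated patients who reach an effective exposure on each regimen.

The proposed dose inherits any error in the rabbit target. Some rabbits have persistently high GMI before infection and resemble treatment failures, which can push the dose too high. Above all, **read baseline results before allocating or inoculating any animal.**

1. Arrange reserves. Expect to screen 24/(1 − p), where p is the fraction ineligible, or 36 if a third fail. Prevalence is poorly established and may be zero here, so test one batch before ordering many extras.
2. Assay during acclimatization, before catheter surgery. Prespecify a cutoff, starting from 0.5 and checking it against uninfected animals. Rebleed positives and replace persistent ones. Finding them afterward leaves depleted groups, and baseline subtraction cannot recover changes hidden by saturation.
3. Retest within a day before inoculation, and wait for results before randomizing. This is the last chance to substitute. If positives appear, test feed, bedding, fluids, and antibiotics, since the cause is unsettled.
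4. Sample before dosing, every one to two days, and at euthanasia. These sera can be batched and blinded, because positivity arising after inoculation never justifies exclusion.
5. If a baseline-positive rabbit was dosed, drop its GMI data, blind to treatment, and report exclusions by group. Keep its drug concentrations, which remain informative.
6. Estimate exposure, final GMI, and area under the GMI curve with a linked pharmacokinetic-pharmacodynamic model. Fit both responses to E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, half-maximal exposure X50, and slope H. Choose the exposure measure X by dose fractionation.
7. Confirm that controls start low and rise, check baselines and lungs of apparent failures, and refit with excluded animals to show their influence.
8. Benchmark the target against a licensed drug's effect at human exposures to give it clinical meaning. Then calculate the percentage of simulated patients reaching it on each regimen.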